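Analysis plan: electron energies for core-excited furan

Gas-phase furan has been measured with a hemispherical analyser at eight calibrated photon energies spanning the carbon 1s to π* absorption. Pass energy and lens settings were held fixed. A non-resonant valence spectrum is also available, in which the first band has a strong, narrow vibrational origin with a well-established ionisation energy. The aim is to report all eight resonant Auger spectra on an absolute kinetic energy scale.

The reference band will be selected for the stability of its envelope. The narrow origin will calibrate the non-resonant spectrum, but it may become unidentifiable on resonance, where nuclear motion redistributes intensity and excitation of equivalent carbons can activate new modes. Mislabelling a higher vibrational peak would overestimate kinetic energies by roughly one to a few tenths of an eV.

Each isolated participator band will be superimposed on its non-resonant counterpart at every photon energy, with resolution matched and height and offset adjustable. We will select the least changed band that retains a measurable, recognisable peak. The origin remains eligible if it stays clearly identifiable.

The selected feature's binding energy in the non-resonant spectrum defines BE_ref, and its measured resonant position defines KE_ref. Each axis will receive the additive correction Δ = (hν − BE_ref) − KE_ref.

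We will plot Δ against photon energy and reconsider the reference if it follows the absorption. Uncertainties will include the precision of BE_ref and residual shape changes. Should no band prove stable, we will measure a calibrant gas at identical settings.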